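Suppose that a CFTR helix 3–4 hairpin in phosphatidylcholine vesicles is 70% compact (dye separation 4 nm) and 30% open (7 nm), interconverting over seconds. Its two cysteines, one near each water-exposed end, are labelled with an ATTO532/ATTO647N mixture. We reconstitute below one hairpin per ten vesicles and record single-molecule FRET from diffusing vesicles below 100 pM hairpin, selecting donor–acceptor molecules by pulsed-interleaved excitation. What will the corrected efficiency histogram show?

A vesicle crosses the confocal volume in milliseconds, whereas the hairpin switches over seconds, so almost every burst captures a single conformation and the two states will not average together. Taking a Förster radius of roughly 5.9 nm for this dye pair, E = 1/[1 + (r/R₀)⁶] gives about 0.9 at 4 nm and about 0.26 at 7 nm.

Random labelling also produces hairpins with two donors or two acceptors, but pulsed-interleaved excitation removes these by stoichiometry. Could two hairpins in one vesicle blur the result? With random loading below one per ten vesicles, at most about 5% of occupied vesicles hold more than one, and the stoichiometry filter rejects some of those. The remainder is too small to move either peak appreciably.

The corrected histogram will show two well-separated peaks, broadened mainly by photon counting noise: one near E = 0.9 containing about 70% of the selected bursts, and one near E = 0.25 containing about 30%, with few events between them.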